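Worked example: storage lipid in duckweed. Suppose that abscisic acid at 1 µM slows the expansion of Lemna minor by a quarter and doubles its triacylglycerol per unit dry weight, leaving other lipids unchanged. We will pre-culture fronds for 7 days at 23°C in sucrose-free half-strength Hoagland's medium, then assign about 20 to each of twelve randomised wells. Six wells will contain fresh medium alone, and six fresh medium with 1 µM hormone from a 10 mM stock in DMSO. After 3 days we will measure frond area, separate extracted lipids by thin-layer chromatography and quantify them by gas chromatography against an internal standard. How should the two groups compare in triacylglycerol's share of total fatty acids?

If I imagine this giving a misleading answer while the control wells look healthy, I first suspect the solvent, because only the hormone wells receive DMSO. Any effect of it would be credited to abscisic acid. But going from 10 mM to 1 µM is a 10,000-fold dilution, leaving 0.01% DMSO. Solvent stress generally needs tenths of a percent or more, so I can't see this trace rivalling a doubling of storage lipid. Matching the DMSO would be tidy, but its absence is unlikely to change the result.

Next I wonder whether slower growth distorts the comparison. Treated wells will hold less frond area, and starch accumulation could alter their dry weight. However, I am dividing triacylglycerol fatty acids by total fatty acids from the same sample, so the amount of tissue cancels. The stated changes are already per unit dry weight, and that cancels too. I only need the total to include triacylglycerol along with all the other lipids, measured from an unfractionated aliquot or by summing the fractions.

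So I expect triacylglycerol's share to be clearly higher with the hormone, at a little under twice the control value. It falls short of doubling because the extra triacylglycerol also enlarges the total. If the control share is f, the treated share is 2f/(1 + f). For illustration, 2% would become 3.9%, and 5% would become 9.5%. Since triacylglycerol is normally a minor lipid in growing fronds, the increase should be close to twofold, and the reduced expansion needs no correction.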